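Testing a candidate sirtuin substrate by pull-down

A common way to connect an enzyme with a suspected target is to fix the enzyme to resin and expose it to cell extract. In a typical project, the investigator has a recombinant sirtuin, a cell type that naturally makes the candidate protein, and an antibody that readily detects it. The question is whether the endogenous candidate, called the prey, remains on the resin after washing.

Inhibit deacylation in the living cells before making the extract. Enzymes often bind their substrates more tightly than their products, and cellular sirtuins may already have converted most of the prey to product. Simply lysing untreated cells can therefore give a heavy input band and an empty bound lane. Neither harsher extraction nor inhibitor added at lysis rebuilds the modification.

1. Expose cultures to 10 mM nicotinamide for 24 hours, and give matched cultures vehicle. Tune this starting exposure according to viability, prey abundance and prey acylation.
2. Extract for 30 minutes on ice in 10 mM Tris-HCl pH 7.4, 150 mM NaCl, 1% NP-40, 10 mM NaF, 10 mm sodium pyrophosphate, 1 mM PMSF and protease inhibitors. Spin at 14,000 × g for 10 minutes and retain input samples. Turn to nuclear extraction only if the prey remains in the pellet.
3. Combine roughly 500 µg of each extract with 30 µg of immobilized sirtuin, and prepare tag-only controls for both. Mix overnight at 4°C. Omit NAD⁺, which would permit catalysis.
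4. Wash five times in lysis buffer, elute and immunoblot. Express capture relative to the corresponding input, because nicotinamide may change the amount of prey. Acylation-dependent capture should increase with treatment.
5. Lyse parallel cultures with 10 mM nicotinamide and 1 µM trichostatin A, immunoprecipitate the prey and probe for several acyl groups. An acetyl-lysine blot alone can miss a rise in propionylation. These inhibitors preserve marks, but whether they help during bait binding is unknown.

Support for this procedure is qualitative and narrow, so let the vehicle comparison show whether it helps a new prey. Partners that bind regardless of acylation may need no pretreatment, and co-immunoprecipitation can detect native complexes without it. Since nicotinamide acts on many sirtuins, only a direct deacylation assay establishes that the bait removes a particular mark.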